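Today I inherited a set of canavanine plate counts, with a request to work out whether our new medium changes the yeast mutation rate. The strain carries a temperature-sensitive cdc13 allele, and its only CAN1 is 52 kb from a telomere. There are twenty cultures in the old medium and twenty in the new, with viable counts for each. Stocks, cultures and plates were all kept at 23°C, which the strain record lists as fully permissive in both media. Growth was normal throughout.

The allele and reporter position make me pause. When capping is partly compromised, a few cells can resect far enough to leave a gene at 52 kb single-stranded, raising its mutation rate around fourfold without slowing the culture. Normal growth alone would not let me dismiss that.

However, it requires conditions under which the cap falters, such as a semi-permissive temperature. These cells spent every stage at 23°C, which is fully permissive for them in either medium. I have no reason to expect that extra source of mutations, so I do not need new reporter positions or a correction for distance.

I will do the standard calculation. For each culture, I will correct the counts for dilution and plated volume, then divide resistant cells by viable cells to get f. With N as the final cell number, I will solve μ = f/ln(Nμ) for the rate. Then I will compare the two medians with their 95% confidence intervals and report the result as the effect of the medium on CAN1 mutation at 23°C.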